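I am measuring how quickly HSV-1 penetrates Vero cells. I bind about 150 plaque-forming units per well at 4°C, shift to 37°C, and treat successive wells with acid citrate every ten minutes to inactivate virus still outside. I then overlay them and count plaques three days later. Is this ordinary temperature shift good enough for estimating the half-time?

Yes, it is. Cold binding falls short when pooled cells must share a stage of gene expression, because onset varies widely even after genomes reach the nucleus. That is when 39°C and an MOI near 20 help.

Your readout, however, is plaques counted days later. The acid fixes which viruses entered in time, and each can form a plaque whether expression starts promptly or an hour late. Keep 37°C and your countable dose. Divide each count by that of a control rinsed only with PBS, and find when the curve reaches half its plateau.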